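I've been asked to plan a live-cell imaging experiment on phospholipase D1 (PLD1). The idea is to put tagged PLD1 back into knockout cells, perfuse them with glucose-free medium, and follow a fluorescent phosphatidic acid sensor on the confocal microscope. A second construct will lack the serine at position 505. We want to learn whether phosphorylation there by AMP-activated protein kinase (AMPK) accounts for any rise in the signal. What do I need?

I need a mutant that still makes phosphatidic acid at rest. My reflex would be S505A, but that substitution is suspected, on no more than anecdotal grounds, of wiping out basal lipase activity. The microscope would hide this easily. If I normalize each cell to its own starting signal, a dead enzyme and a working enzyme that has lost its regulation could both give a flat line.

S505Q blocks AMPK phosphorylation and activation by glucose deprivation while leaving basal activity intact, so it gives me the comparison I want.

Before imaging, I'll sequence the whole tagged construct and run a direct lipase assay on unstimulated cells carrying wild type, mutant or empty vector. I'll blot for expression and compare vector-subtracted activities at equal PLD1 levels. A bright tag only tells me that protein is there. I'll also confirm the loss of phosphorylation, then image cells with similar expression.

At another serine I would still begin with alanine and make the same baseline check. For this one, I'm cloning S505Q.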